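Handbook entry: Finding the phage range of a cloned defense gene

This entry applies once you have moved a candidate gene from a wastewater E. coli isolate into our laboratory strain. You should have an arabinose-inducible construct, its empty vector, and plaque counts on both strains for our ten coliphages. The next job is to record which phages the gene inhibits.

1. Measure multiplication in broth for all ten phages, especially those whose counts were unchanged. Infections that release fewer progeny can still make plaques, so consistent plates can consistently miss protection.
2. Induce both strains identically and match their exponential-phase densities. Check that they grow equally fast, because slow growth alone can lower yield.
3. Add 0.001 to 0.01 phage per cell, which lets losses compound over several cycles. Put an equal dose in sterile broth to measure input.
4. Shake for roughly three hours. Use a pilot to find when the control has multiplied at least hundredfold without leveling off, since inhibited phage can catch up later.
5. Remove cells and titer everything on one permissive, defense-free host, so the gene cannot act twice.
6. Compute R = final titer / input titer and protection = log10(control R / defense R). Give the mean and uncertainty from at least three biological replicates.
7. Record both assays, reserving "no defense detected" for pairs negative in both. Broth's advantage is documented for only one abortive-infection family in enteric bacteria, and a large drop on plates remains valid evidence.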